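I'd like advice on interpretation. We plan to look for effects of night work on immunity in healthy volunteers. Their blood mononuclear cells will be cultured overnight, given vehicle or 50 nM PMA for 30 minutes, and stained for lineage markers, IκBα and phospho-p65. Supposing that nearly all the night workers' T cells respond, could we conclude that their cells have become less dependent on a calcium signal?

Your conclusion needs a baseline, and you are taking that baseline from a later event than the one you measure. What cells require to complete a response isn't necessarily required for its opening steps. If the two are confused, ordinary early signaling looks like escape from a normal restraint.

The need for a calcium signal, usually supplied by ionomycin, belongs to full T cell activation and cytokine production. Your stain reports NF-κB, probably switched on here by protein kinase C acting on IκB kinase. You would be setting the normal response too low and attributing the difference to night work.

So no, that result wouldn't support the claim. In ordinary healthy cells, 50 nM PMA for 30 minutes already activates NF-κB in essentially all T and B cells without ionomycin. Monocytes show no robust response, so don't read a flat monocyte gate as suppression either.

Process day workers alongside your volunteers, especially as the normal pattern is known from few donors. Give everyone vehicle, PMA and 100 ng/mL ultrapure LPS tubes, the last to validate the monocytes, and compare each lineage with its own vehicle. Since the responding T cell fraction is already at its ceiling at 50 nM, pilot lower doses if you want to compare sensitivity. If calcium dependence is the real question, measure IL-2 in both groups across an ionomycin titration with PMA held constant.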